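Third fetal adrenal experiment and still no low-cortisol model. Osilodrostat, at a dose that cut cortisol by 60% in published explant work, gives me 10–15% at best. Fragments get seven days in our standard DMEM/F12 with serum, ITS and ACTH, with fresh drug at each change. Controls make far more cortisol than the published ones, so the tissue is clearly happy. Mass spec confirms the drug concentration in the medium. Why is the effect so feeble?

I suspect ACTH is overriding a partial block. It increases both CYP11B1 and its substrate supply, and your unusually high control cortisol fits strong stimulation.

1. Check whether the published 60% was basal or stimulated. Then run vehicle and osilodrostat with no ACTH, a hundredth of your usual dose and the full dose, using one donor. Keep the lowest level that gives reliably measurable cortisol.
2. If you measure cortisol by immunoassay, accumulating 11-deoxycortisol may cross-react. Measure both in saved medium by mass spec, where a raised 11-deoxycortisol to cortisol ratio also confirms enzyme inhibition.
3. The tissue may escape over seven days. Compare early and late collections, and shorten treatment if suppression fades.

Should you need full ACTH stimulation, try three and ten times the osilodrostat dose, checking viability and adrenal androgens.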